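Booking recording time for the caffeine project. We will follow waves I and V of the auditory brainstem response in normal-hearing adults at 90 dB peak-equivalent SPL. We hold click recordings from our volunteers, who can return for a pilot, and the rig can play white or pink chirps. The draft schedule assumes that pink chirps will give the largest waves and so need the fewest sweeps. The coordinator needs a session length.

Budget provisionally for white chirps. At this level a chirp shrinks basal responses as well as realigning them, probably because it staggers the base's own drive and the drive it receives from intense low frequencies. Pink spectra deepen that loss without improving the percentage apical gain, so even wave V benefits less.

1. Pair each chirp with a click of equal magnitude spectrum and energy, so that only timing differs. Compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record both at the project level, in quiet and in spectrally matched noise highpass-filtered at 8, 4, 2, 1 and 0.5 kHz. Subtract successive responses to isolate bands, keeping the last as the lowest band. Real chirp recordings are essential, because shifted click responses cannot show shrinkage.
3. Align click and chirp within each band to remove latency differences. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to your latencies.
4. Compute 100 × (chirp − click)/click per band, bootstrapping over participants. Synchronization alone cannot give negative values. Expect the highest band to lose little with white and about a third with pink. Confirm that the bands explain the broadband result.
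5. Before retuning for a weak wave I, check whether the I–V interval falls steadily with band frequency and whether summing bands on average wave-I rather than wave-V latencies enlarges it. Neither is likely. Test individual alignment on held-out trials, since noise also aligns.
6. Divide the click sweep count by the square of the measured broadband chirp-to-click amplitude ratio, assuming equal noise per sweep. Book for the wave needing more sweeps. With pink chirps, expect little or no saving for wave I.

These expectations rest on limited evidence at one level, and the mechanism is inferred, so let the pilot fix the schedule.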